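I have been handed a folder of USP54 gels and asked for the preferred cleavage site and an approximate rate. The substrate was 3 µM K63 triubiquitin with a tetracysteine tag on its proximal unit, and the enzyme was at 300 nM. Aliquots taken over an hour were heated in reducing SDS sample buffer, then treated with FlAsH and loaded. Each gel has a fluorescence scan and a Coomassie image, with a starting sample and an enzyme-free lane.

Rejecting these gels at the sight of the word FlAsH would waste usable data. That dye impairs USP54 when it is present during cleavage, as it is with prelabeled chains, and in that case I would rebuild the substrate with TAMRA–maleimide. Here it went in after the enzyme had been denatured. It cannot have slowed a reaction that was already over, so I'll analyze the time course normally.

First, I'll inspect the starting sample and the enzyme-free lane. Both should contain intact trimer, and any smaller species already present must not be counted as product. I'll also make sure the bands I measure are not saturated.

Second, I'll align each fluorescence scan with its Coomassie image to identify trimer, dimer and monomer. Only species containing the tagged proximal ubiquitin should fluoresce, while Coomassie shows them all.

Third, I'll assign the bond from the earliest lanes with visible product. Fluorescent monomer paired with dark dimer means cleavage beside the proximal ubiquitin, which is what I expect of USP54. Fluorescent dimer paired with dark monomer means distal cleavage. Late lanes are less informative because second cuts blur the distinction. A buildup of dimer won't concern me, as this enzyme cuts it more slowly.

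Fourth, I'll subtract background from each trimer band, divide by the starting intensity and fit the fractions to exp(−k_obs·t). The Coomassie bands give me a check on loading and staining. If the first sample is already mostly digested, I'll ask for earlier points. If hardly anything has been cut, a longer incubation or more enzyme is a reasonable request.

Finally, I'll report the preferred bond and k_obs as an apparent rate for this tagged substrate, together with the concentrations, buffer and temperature. I won't quote kcat/KM from this single condition. My methods note will state when the dye was added, so that anyone repeating the work keeps the same order.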